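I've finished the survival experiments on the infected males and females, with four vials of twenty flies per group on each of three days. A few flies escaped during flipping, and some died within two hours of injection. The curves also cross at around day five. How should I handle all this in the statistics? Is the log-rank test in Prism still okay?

Log-rank is still valid for testing whether the curves are identical, but I wouldn't make it your main analysis. It loses power when curves cross, and Prism's version treats flies sharing a vial as independent.

Censor escapees at the last time they were seen alive. Exclude deaths within two hours as injection injuries, using the same cutoff for every group, and report the numbers. If those losses differ by sex, check that including them doesn't change your conclusion.

Plot Kaplan-Meier curves for each experimental day first. If the crossing is just nearly overlapping curves wobbling, use a mixed-effects Cox model in R: coxme(Surv(time, status) ~ sex + day + (1|vial)), with day as a factor and unique vial IDs. Add treatment and its interaction with sex if you have mock-injected controls.

If the crossing repeats, one hazard ratio will mislead. Compare restricted mean survival time, the average days alive up to a common endpoint such as your planned last day. You can do this in Prism by taking the area under each vial's Kaplan-Meier step curve and running a two-way ANOVA with sex and day, giving twelve values per group. Report the difference and its confidence interval.

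Since early and late effects could cancel, also describe the reversal, labelling any split at day five as exploratory.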